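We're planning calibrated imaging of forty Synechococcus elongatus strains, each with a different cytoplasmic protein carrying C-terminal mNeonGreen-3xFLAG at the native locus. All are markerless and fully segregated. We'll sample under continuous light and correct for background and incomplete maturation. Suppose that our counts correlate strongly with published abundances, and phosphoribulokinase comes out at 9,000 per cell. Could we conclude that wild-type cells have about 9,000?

Best answer: Most readers will think of fluorophores that haven't yet matured, but you already correct for those.

I'd look at the fact that every sample gets the same modification, while your validation tests only whether values rise and fall together. If a shared treatment scales everything by a similar factor, correlation is blind to it. Halve a whole column in a spreadsheet and the coefficient stays exactly the same.

Your shared treatment is the tag. All forty proteins could be depleted and still line up beautifully with the literature. You would have support for their broad order of abundance, yet could publish copy numbers that were low throughout.

That is the direction to expect in S. elongatus, where even scarless fusions with this tag tend to sit at about half the native level, possibly because they are degraded. Your best provisional estimate would be 18,000. Label it as provisional, because the effect is documented for few proteins and may not hold across the proteome.

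To firm it up, choose phosphoribulokinase and several unrelated targets. Grow about four replicates of each alongside wild type, and measure tagged-to-wild-type ratios by whole-cell mass spectrometry of shared peptides. Normalize to the bulk proteome, since binding partners can drop too. Divide each count by its own ratio, and extend a common factor to the remaining strains only if those ratios agree.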